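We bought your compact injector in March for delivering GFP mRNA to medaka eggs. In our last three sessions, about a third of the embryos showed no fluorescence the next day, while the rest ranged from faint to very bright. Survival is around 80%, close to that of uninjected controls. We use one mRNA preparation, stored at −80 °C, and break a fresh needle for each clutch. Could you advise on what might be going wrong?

The likeliest problem is inconsistent delivery, either in where the shot lands or in how much comes out. The very bright embryos show that the mRNA can work, and your survival suggests little injury or toxicity.

Check placement first. Unlike zebrafish, medaka carry little mRNA from the yolk into the cell, so a shot slightly too deep can leave an embryo dark. Aim into the cytoplasm at the one-cell stage, with the eggs held in agarose grooves, and add 0.05% phenol red so you can see it land. Collect eggs promptly after spawning and hold them in chilled medium to delay cleavage, since later injections give patchy expression.

Next comes needle output. Hand-broken tips differ, and the tough chorion can chip or plug them partway through a clutch. Spin the mRNA for five minutes before loading, use short, stiff tapers with openings around 5 µm, and calibrate each needle in mineral oil over a stage micrometer. A 100 µm drop is about 0.5 nL, a reasonable starting volume. Recheck every 20 eggs, and replace the needle if the drop has changed.

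Backflow can also dilute or block the next shot, because the egg is under pressure. If your unit has a balance pressure setting, raise it until dye barely seeps from the tip. Otherwise, inject immediately after entry and fire a clearing pulse between eggs.

To separate these, inject about 30 eggs with dye, keep them in order, and note where each shot went. Dark embryos after yolk shots indicate placement, while missing dye or fading along the row indicates clogging or backflow. If even good hits are dim, try a fresh mRNA aliquot and check it on a gel. Meanwhile, co-injecting rhodamine dextran lets you select well-dosed embryos early.

If drops vary in oil even with a fresh needle, reseat the holder gasket and tubing. Should that fail, send us the model, settings and drop measurements so we can check the injector.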